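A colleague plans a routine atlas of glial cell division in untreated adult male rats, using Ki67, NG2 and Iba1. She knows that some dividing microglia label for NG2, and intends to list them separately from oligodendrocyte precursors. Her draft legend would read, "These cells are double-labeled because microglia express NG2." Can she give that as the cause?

She can give it as the likeliest explanation, but her sentence is too certain. Dividing microglia in adult male rats can label for NG2, and most remain branched, so they can be mistaken for precursors. Their own NG2 is the best bet for the source, though neighboring precursor processes, engulfed protein or off-target staining could look similar. Each explanation leaves true Iba1+ cells outside the precursor count. She should report the Iba1+ share of NG2+/Ki67+ cells and write, "Some dividing Iba1+ cells label for NG2, which probably reflects their own expression."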